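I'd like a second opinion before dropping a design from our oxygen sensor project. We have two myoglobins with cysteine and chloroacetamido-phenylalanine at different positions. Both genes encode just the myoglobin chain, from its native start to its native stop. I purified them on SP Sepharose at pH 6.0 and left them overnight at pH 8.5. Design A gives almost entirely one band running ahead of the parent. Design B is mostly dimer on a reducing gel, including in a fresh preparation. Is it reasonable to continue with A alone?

Your genes encode no affinity tag, and neither protein has touched nickel resin. That matters because His-tagged, nickel-purified proteins carrying this electrophile, or its acrylamide and vinylsulfonamide relatives, can oligomerize even at a good position. In that situation I would ask for an untagged preparation before rejecting anything. You already have one, and you have allowed time at alkaline pH for closure, so read the gel in the ordinary way. B favors joining separate chains under these conditions, and it is reasonable to set it aside.

Move A into 50 mM potassium phosphate at pH 7.0. Check that its intact mass is 36 Da below the value calculated for the open form, which will confirm what the faster band suggests. Add a Superdex 75 run if there is residual dimer to remove.

Then compare its melting temperature, heme retention and oxygen binding with those of the parent. Clean closure does not guarantee a sturdier or functional sensor, so let those measurements decide whether A goes into the device.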